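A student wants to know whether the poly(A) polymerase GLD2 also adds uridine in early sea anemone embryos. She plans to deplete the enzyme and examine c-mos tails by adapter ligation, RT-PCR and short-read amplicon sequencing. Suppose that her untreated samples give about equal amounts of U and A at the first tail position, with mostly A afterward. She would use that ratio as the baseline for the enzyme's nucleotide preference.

Question 1. Would that ratio show that GLD2 starts tails with either base equally readily?

No. She first has to establish that the ratio describes the RNA. For this transcript, ribodepleted RNA-seq gives roughly tenfold less uridine at that position, and direct RNA sequencing shows no enrichment at either end of the tail. The better-supported reading is that the amplicon procedure overcounts uridine, with homopolymer errors and incomplete UTR removal among the candidate routes. The less favoured one is that the uridine is real on short-tailed or stage-restricted molecules that the other methods sample poorly.

Question 2. How should she test the baseline?

The decisive step is to measure c-mos at the same stage in an independent library made without adapter-anchored, gene-specific PCR. More amplicon reads would preserve any bias, and Sanger clones would repeat the ligation and RT-PCR.

She should collect ribodepleted RNA-seq reads that cross the junction, where a few dozen can separate nearly half from a few percent. For the amplicons, she should merge read pairs and take the bases between UTR and adapter. After checking the junction against the genome, she calculates the following for each method:

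U fraction at position i = tails with U at i ÷ tails reaching i.

She then compares whether non-A bases occur, their frequency and their position. Direct RNA sequencing adds another view, but it can differ sharply from RNA-seq on frequency, so neither supplies a definitive value.

Question 3. Could a synthetic control clear her to start the depletion?

It could not do so alone. She can spike in RNA carrying the c-mos UTR end and a pure A tail. Junction uridine near the sample's level would show that the workflow can account for the signal, while a clean spike would still leave the embryo signal needing independent support. She should postpone the depletion until another method confirms the pattern and infer no GLD2 preference from this ratio.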